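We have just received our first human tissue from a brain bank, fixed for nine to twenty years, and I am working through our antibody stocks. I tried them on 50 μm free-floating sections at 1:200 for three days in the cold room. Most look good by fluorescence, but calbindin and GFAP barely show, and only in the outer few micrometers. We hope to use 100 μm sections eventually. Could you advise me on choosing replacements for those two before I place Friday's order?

Hold the order for about eleven days. After years of fixation, a usable antibody can look like this on its first application, and another dose often fills in the interior without antigen retrieval or clearing.

Leave spare sections in phosphate-buffered saline under the hood's ultraviolet lamp for 18–24 hours to cut the autofluorescence masking faint cells. Permeabilize, block and incubate as before, with shaking. At 72 hours, swap in a fresh 1:200 preparation for another 72 hours, then wash and add secondary for two hours. For your future 100 μm work, begin with three doses of primary and two of secondary.

This advice rests mainly on qualitative observations, so run one, two and three doses side by side at each thickness, including your twenty-year tissue and a no-primary control. Compare background-subtracted brightness through confocal stacks taken at the same settings, and keep the quickest schedule that stains normal-looking cells evenly throughout.

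Buy a replacement only if three doses fail. That may happen with GFAP, since some antibodies against it perform well in mouse but poorly in stored human brain.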